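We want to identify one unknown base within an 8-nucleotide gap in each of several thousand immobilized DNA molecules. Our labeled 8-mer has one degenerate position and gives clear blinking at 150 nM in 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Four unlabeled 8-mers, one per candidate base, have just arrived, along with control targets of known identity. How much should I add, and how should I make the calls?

Start near 450 nM, a threefold excess, and expect the matching oligo to make events shorter as well as rarer. This can happen without a toehold, so choosing a concentration from site occupancy alone can misjudge your contrast.

1. On the controls, test matched and single-mismatch competitors separately at 0, 100, 300, 450 and 600 nM.
2. Refit dwell times in every condition. For two exponential components with populations a₁ and a₂, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).
3. Test 1/τ = 1/τ₀ + kC against competitor concentration C. Not every lab sees shortening, so use pure blocking if the slope is zero.
4. Measure event frequency too. Shorten the exposure to catch brief events, and finish without competitor to check for lost sites.
5. Pick the concentration that best separates matched from mismatched competitors in localizations per molecule, which capture both frequency and dwell.
6. Apply all four competitors in turn. The one leaving the fewest localizations pairs with your unknown base. Drop poorly sampled molecules, and confirm accuracy on the controls.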